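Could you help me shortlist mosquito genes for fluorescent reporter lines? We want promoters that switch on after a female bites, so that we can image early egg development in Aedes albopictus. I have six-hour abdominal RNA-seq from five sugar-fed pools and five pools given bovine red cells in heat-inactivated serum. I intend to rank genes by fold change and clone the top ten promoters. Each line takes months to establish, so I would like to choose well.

Your serum was heat-inactivated, whereas your reporters must respond to a bite. Heating disables components that remain active in the midgut and can change hundreds of transcripts, including some involved in oogenesis. Your ranking could therefore omit good promoters or favor ones that behave differently after natural feeding.

Run one matched experiment before cloning.

1. Divide fresh serum from each animal, and treat half at 56°C for 30 minutes.
2. Add the same washed red cells to both halves at 1:1, and check complement activity by hemolysis.
3. Feed these meals and sugar concurrently, collecting at least four pools of five abdomens each at six hours and at your intended imaging time.
4. Estimate all three pairwise contrasts with confidence intervals, and rank candidates on unheated versus sugar.
5. Use unheated versus heated to flag preparation-sensitive genes, then confirm your shortlist by RT-qPCR.

Little is known beyond the early response, so the later sample will show whether heating matters when you image. Until then, label your list as responses to the heated diet.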